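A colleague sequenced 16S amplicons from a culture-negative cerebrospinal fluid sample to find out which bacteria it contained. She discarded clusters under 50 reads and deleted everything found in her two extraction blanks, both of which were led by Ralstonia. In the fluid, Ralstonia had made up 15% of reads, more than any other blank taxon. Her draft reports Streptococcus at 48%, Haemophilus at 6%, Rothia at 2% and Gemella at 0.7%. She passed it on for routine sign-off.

The draft needs revision because it treats absence from the blanks as proof. Most reagent contaminants are so scarce, about a copy per reaction or less, that they land in some tubes and skip others.

The deleted Ralstonia provides a better test. Confirm that it also dominates aliquots of a blank divided before PCR. Then take the five commonest contaminants from each blank and find the one that ranks highest in the fluid. Here that is Ralstonia, so the acceptance line is 15% and the rejection line is one fifth of that, or 3%.

Streptococcus clears the upper line and stands. Haemophilus falls between the lines and is missing from both blanks, so it should read "likely present." Rothia and Gemella should go, since they cannot be told apart from background, although they could be real. One fifth is a starting value, which a diluted, staggered mock community can check.

Should the blank aliquots disagree and the fluid's load be low, report only taxa that repeat across separate PCRs and are unexplained by controls.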